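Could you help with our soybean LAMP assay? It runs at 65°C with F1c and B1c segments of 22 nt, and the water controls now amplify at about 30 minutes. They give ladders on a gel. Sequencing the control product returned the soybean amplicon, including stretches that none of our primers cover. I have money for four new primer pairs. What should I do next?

Treat this as contamination. Shortening F1c and B1c is worth screening when the primers themselves generate background or the reaction is slow. Your blanks, however, contain soybean sequence that the primers could not have supplied, so template got in.

Keep the design. Replace the water, reagents and working primer stocks, clean benches and pipettes with bleach, and assemble reactions away from amplified material. Keep finished tubes closed. Then run about 20 blanks alongside positives, and resume testing once the blanks stay flat. Consider dUTP with heat-labile UDG to limit future carryover.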